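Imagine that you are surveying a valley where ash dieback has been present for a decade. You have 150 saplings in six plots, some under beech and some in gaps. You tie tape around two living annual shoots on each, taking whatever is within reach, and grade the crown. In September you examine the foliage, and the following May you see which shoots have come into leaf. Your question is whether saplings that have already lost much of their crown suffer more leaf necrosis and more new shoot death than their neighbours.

A quick average by crown grade could tell you that the most ravaged saplings are doing rather well. Think about where your tape went. With the branches dead, you probably tied it to big sprouts at the collar. You might expect all that foliage, just above the litter, to invite disaster. Yet such shoots can show little necrosis and seldom die by spring.

Call their share of the sample f. What you observe is (1 − f) × ordinary mortality + f × sprout mortality. If two tags in five are on sprouts that survive, your estimate falls by two fifths, and this happens mainly on the sickest trees.

So choose like shoots from the start, namely the tips of two reachable branches, and note each shoot's origin alongside the crown grade. In September, count total leaves, necrotic leaves and scars. In May, enter any shoot killed by girdling below the annual growth as missing, because the fungus may have arrived by another route. When you replace losses, choose ordinary branch shoots and saplings with symptoms.

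Now comes the decisive step. Within each plot and year, plot both outcomes against leaf number and origin. Give very vigorous shoots a category of their own, starting at more than 20 leaves. If there are only a handful, leave them out and say so. Let your graphs test that cutoff, because the evidence behind it is slight and tells us nothing about mechanism or durable resistance.

Then fit two linked binomial models on the logit scale, with random effects for tree and plot-by-year. Crown status and tree cover predict necrosis. Those two, with necrosis probability and defoliation, predict death. Among ordinary shoots, expect damaged trees to have much the same necrosis but around four times the odds of dying back.

Last, put the vigorous shoots back and see how far the answer moves. Even if none of your n sprouts died, the upper 95% limit is about 3/n, and it is higher when they cluster on a few saplings.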